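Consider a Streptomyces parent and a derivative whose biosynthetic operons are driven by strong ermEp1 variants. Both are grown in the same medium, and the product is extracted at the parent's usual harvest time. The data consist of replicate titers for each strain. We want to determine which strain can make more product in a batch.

Assuming steady synthesis and no loss, titer after onset equals rate × [min(harvest time, stopping time) − onset time]. One titer therefore cannot separate rate from duration. Promoter strength and operon balance affect rate, while replacement can also postpone onset by about half a day and stopping by days. Evidence for these shifts is narrow, so measure them. Sample triplicates every 12 h, more densely around onset, for at least 96 h and until titers plateau. Compare each strain's maximum, and track each operon's RNA to distinguish timing, strength and balance.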